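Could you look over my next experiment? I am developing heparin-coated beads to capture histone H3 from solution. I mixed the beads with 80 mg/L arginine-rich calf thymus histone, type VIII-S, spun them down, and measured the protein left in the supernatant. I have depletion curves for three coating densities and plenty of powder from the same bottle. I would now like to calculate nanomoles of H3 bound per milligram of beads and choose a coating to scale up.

Before choosing a coating, rerun the curves with recombinant or individually purified H3. Your powder probably consists largely of H4 and H2 variants, with only a little H3. Its name refers to arginine content, which is high in H4 too, and these proteins tend to stay together during purification. Heparin binds the other histones as well, so a fall in total protein cannot tell you which coating captures H3 best.

Your existing curves remain useful for core histone capture in general. I would handle them this way.

First, express capacity as micrograms of mixed core histones per milligram of beads, and record the lot. Do not describe the feed as enriched in H3.

Second, submit some powder for tryptic LC-MS/MS. Ask the facility to combine variants into families and use each shared peptide only once. Warn them that scarce H3 is plausible, so they do not mistake it for poor digestion.

Third, run the same stock against purified standards on a 15% SDS gel or a quantitative immunoblot. H3 yields short tryptic peptides that can escape detection, which makes an independent estimate necessary.

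Fourth, once you have mass fractions, calculate each histone's starting concentration. For your feed, H3 in µM is its mass fraction times 80, divided by 15.3. For the others, use their own fractions and divide by 11.3 for H4 or about 14 for H2A or H2B. Assuming pure H3 would give 5.2 µM, which is too high by the reciprocal of the true fraction.

That calculation describes only the feed. The beads may prefer one histone, so finding bound H3 also requires an H3-specific measurement of the supernatant.

There is little evidence on how this product varies between lots or vendors. If your bottle's measured composition contradicts my expectation, trust the measurement.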